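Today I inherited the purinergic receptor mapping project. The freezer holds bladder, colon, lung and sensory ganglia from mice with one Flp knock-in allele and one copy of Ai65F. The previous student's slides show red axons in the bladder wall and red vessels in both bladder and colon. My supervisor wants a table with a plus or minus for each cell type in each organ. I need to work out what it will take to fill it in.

A plus has to mean that the color depends on Flp, and nothing in the freezer tests that. Ai65F can light up vessels in bladder, gut and trachea on its own, mouse after mouse. For now I will pencil in the vessels as probable background.

My first job is to obtain single-copy Ai65F animals without the driver and process every tissue in the table with the same stain and exposure. Dark lung would tell me nothing about bladder. I will score axons and vessels separately, since one may need Flp while its neighbor does not. Shared signal gets the entry "not attributed to the gene," and I will entertain embryonic expression only for what remains. The vascular background has little documentation and no known mechanism, so if my controls are clean, I will reopen the question.

A minus needs evidence too. For each tissue, I will assay transcript in red and dark cells and calculate the share of expressing cells that are red. It could be high in one ganglion and small in another. Wherever it is low or unmeasured, I will write "undetermined."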